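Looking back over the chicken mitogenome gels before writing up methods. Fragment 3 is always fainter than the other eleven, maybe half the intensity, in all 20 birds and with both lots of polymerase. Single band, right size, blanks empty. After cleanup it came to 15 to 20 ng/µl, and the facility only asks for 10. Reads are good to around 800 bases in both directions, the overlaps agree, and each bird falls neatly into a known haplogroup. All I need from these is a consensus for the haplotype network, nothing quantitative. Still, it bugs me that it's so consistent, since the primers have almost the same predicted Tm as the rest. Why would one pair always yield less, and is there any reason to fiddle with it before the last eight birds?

There's no reason to change anything. Clean single bands, enough product and good reads with agreeing overlaps are all you need for a consensus.

Most likely that pair just primes a little less efficiently. Predicted Tm says little about primer hairpins, folding or GC content of the template, or a mismatch shared by all your birds. These would be the same in every reaction, hence the consistency, and it takes very little, since half the yield is only one doubling lost over the whole run. If fragment 3 is shorter than the others, it will also bind less stain per molecule.

Run the last eight birds exactly as before, so one protocol covers all 28. If one falls below 10 ng/µl, pool two reactions and elute in a smaller volume.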